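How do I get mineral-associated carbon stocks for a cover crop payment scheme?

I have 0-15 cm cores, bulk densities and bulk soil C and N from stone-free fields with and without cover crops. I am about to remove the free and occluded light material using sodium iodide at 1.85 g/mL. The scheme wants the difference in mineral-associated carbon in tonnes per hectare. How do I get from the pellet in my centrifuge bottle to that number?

The choice that matters most is to leave that pellet unwashed. It is tempting to rinse out the iodide, but diluting the salt around sodium-saturated soil mobilises organic matter, which you then pour away. Three rinses can remove roughly a tenth of total soil carbon. Richer soils tend to lose more, so the error need not cancel between your fields.

1. Confirm that the NaI powder contains no appreciable C or N, and agree halogen trapping with your analyser operator.
2. Record each starting dry soil mass. Use the same liquid throughout, and calibrate sonication in it. Rinse the light fractions normally.
3. After the last separation, aspirate all the liquid you can.
4. Move the pellet to a tared dish, keep any transfer water with it, and dry to constant mass at about 50 °C.
5. Weigh it, salt included, and grind the whole lot. Keep it in a desiccator, since NaI takes up moisture.
6. Measure C and N. If there are carbonates, first acid-fumigate weighed subsamples in a fume hood, because iodine can be released.
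7. Calculate pool C (g/kg soil) = measured C (g/kg fraction) × salt-inclusive fraction mass / starting dry soil mass. The salt lowers the concentration and raises the mass by the same factor.
8. Check recovery (%) = 100 × summed pools / bulk content. Expect about 90% or better for carbon. Nitrogen above 100% suggests contamination, while NaI often gives low N recovery regardless of washing, so treat N pools cautiously.
9. Calculate stock (t/ha) = pool C × bulk density (g/cm³) × depth (cm) × 0.1. Compare equivalent soil masses if bulk densities differ.

Evidence on the size of the washing loss comes from only a few topsoils. To see it in yours, wash a spare replicate and compare recoveries.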